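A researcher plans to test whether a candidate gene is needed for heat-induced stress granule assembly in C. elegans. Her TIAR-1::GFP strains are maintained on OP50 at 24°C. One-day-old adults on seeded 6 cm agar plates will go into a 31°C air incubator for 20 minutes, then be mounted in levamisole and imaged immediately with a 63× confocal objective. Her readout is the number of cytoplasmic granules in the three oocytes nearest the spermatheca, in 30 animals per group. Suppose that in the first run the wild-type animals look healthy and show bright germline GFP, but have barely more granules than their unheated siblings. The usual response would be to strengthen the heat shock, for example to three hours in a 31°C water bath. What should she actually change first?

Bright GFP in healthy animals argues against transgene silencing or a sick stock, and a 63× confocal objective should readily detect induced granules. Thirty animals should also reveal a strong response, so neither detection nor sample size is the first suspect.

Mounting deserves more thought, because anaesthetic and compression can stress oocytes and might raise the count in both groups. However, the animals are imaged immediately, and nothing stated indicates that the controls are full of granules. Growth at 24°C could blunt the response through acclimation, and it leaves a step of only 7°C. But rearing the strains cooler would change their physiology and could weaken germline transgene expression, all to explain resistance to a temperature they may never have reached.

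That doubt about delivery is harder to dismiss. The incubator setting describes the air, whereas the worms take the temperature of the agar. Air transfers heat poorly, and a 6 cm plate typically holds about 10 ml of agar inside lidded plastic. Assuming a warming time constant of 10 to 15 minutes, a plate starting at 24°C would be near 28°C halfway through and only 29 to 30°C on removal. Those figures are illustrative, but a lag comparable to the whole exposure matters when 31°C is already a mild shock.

Which next run would be informative even if it failed? Another brief exposure, however well delivered, would leave too little time and an unresponsive strain equally able to explain a blank. Three hours in a bath largely removes both warming lag and brevity as explanations. It also suits her purpose, since she cannot ask whether a gene is needed for assembly until wild type assembles granules reliably.

This favours the stronger treatment, although logic alone cannot establish how long oocytes need or whether warm rearing blunts them. The answers are experimental findings, so far with only limited support. Granules take an hour or more to emerge at 31°C, and three hours produces them in the oocytes of most animals. Rearing at 24°C does impair large granules in the gonad core, but spares those in oocytes. Her readout is confined to oocytes, so the maintenance temperature can stay.

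The usual response is therefore the right first change. She should immerse sealed, seeded plates at 31°C for three hours, then mount and image immediately alongside unheated siblings. Trying this on wild type alone will confirm that the oocytes remain scorable and gain granules before she commits the full comparison.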